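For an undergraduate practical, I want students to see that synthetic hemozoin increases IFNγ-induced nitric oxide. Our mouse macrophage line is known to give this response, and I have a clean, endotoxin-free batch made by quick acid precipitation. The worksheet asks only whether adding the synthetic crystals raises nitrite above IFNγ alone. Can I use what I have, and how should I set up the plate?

The natural first move is to take the batch off the shelf and run four treatments, and for your class that is right.

Preparation becomes an issue when someone interprets the size of the boost or attributes it to malaria pigment. Quick precipitation gives nanocrystals, which have a greater effect per microgram than parasite-sized synthetic crystals in a mouse macrophage line, if not necessarily in all of them. That doesn't make them an exaggerated version of natural pigment, which can itself surpass acid-precipitated hemozoin of unspecified size. A researcher making such claims should control the synthesis, measure the crystals and test natural pigment at the same heme dose.

Your worksheet asks only whether synthetic crystals raise nitrite. Nanocrystalline, parasite-sized and oversized preparations all do that in a responsive line, so crystal size will not change the answer.

1. Seed about 100,000 cells per well in a 96-well plate and let them attach.
2. Resuspend the hemozoin thoroughly, mixing again just before pipetting because it settles.
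3. Set up triplicate wells of medium alone, 50 µg/ml hemozoin, 100 U/ml IFNγ, and both together. Keep the final volumes equal.
4. Incubate for 24 hours at 37°C in 5% carbon dioxide.
5. Spin the plate and transfer 50 µl of each supernatant to a fresh one, leaving behind the dark crystals, which would interfere with the reading.
6. Prepare sodium nitrite standards from 0 to 100 µM in the same medium.
7. Add Griess reagents according to the supplier's instructions, allow the colour to develop, and read at 540 nm.
8. Convert absorbance to nitrite and compare the combined treatment with IFNγ alone. The other two treatments show the baseline and any effect of the crystals by themselves.

Have the students plot all four groups with their individual replicates, and run the practical with the batch you already own.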